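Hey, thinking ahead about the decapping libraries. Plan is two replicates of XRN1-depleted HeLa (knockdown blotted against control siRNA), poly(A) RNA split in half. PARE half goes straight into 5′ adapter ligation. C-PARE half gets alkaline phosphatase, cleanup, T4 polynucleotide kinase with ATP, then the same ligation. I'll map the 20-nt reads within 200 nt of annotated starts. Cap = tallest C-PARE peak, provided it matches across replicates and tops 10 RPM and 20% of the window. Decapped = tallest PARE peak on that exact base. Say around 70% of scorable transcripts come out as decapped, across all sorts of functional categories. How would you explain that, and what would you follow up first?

I'd read that 70% as both libraries sampling the same uncapped ends, and I'd fix the C-PARE chemistry first. As written, nothing removes the cap.

Phosphatase leaves capped RNA intact, and T4 kinase won't make it ligatable under normal conditions. The kinase simply puts phosphates back on the fragments you just dephosphorylated, and adds them to existing 5′ hydroxyl ends. C-PARE therefore becomes PARE plus some extra breakage products. An occasional internal peak would be tolerable in a cap-enriched library, but here every reference peak comes from uncapped RNA. Abundant decay intermediates and ligation preferences reproduce well, so they'll pass your filters and match across all functional categories. Some may be real decapping products, but this comparison can't tell you which.

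Replace the kinase with a decapping enzyme that leaves a 5′ monophosphate, such as Cap-Clip or RppH, after the phosphatase and cleanup. Include a phosphatase-only sample, which should yield very little library, check the new peaks against HeLa CAGE starts, and then recalculate the fraction.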